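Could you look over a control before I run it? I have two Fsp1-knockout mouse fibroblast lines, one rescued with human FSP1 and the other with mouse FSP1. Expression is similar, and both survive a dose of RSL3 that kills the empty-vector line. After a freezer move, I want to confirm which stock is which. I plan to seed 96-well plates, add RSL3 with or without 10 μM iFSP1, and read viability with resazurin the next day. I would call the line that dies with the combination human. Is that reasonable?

Yes, run it as planned. The human-specific label on iFSP1 becomes misleading when it is applied to purified protein. In the NADH/resazurin enzyme assay, mouse FSP1 is inhibited with an IC50 of roughly 13 μM, against roughly 0.3 μM for human. A high dose suppresses both, so that test needs dose-response curves and a comparison near 2 μM.

Your FSP1 is inside living cells, and your resazurin reports their survival. This is the setting in which the label holds, and 10 μM iFSP1 is not expected to sensitize cells that rely on the mouse protein.

1. Give each line solvent, iFSP1 alone, RSL3 alone and the combination, keeping DMSO equal in all wells.
2. Include the empty-vector line to confirm that the RSL3 is working.
3. Add ferrostatin-1 to a further set of combination wells to confirm that any death is ferroptosis.
4. Subtract the medium blank and normalize each line to its solvent wells.

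The line sensitized by iFSP1 and rescued by ferrostatin-1 carries human FSP1. The one that stays protected carries mouse FSP1.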